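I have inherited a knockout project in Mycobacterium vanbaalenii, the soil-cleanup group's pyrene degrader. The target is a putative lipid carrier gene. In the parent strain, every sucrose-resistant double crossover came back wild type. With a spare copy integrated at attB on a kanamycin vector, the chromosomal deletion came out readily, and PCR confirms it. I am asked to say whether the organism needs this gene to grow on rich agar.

So far I only know that the mutant is hard to isolate. A viable null could lose to wild-type siblings or die on sucrose. I need to try taking the spare away.

I'll transform the deleted strain with equal amounts of two hygromycin attB vectors, one empty and one carrying the gene, select on hygromycin alone, and wait for slow growers. Then I'll check kanamycin sensitivity and verify genotypes by PCR and Southern blot. Similar swaps per microgram mean it's dispensable, and I have my null. Swaps with only the gene-carrying vector support essentiality. If both fail, I've learned nothing.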